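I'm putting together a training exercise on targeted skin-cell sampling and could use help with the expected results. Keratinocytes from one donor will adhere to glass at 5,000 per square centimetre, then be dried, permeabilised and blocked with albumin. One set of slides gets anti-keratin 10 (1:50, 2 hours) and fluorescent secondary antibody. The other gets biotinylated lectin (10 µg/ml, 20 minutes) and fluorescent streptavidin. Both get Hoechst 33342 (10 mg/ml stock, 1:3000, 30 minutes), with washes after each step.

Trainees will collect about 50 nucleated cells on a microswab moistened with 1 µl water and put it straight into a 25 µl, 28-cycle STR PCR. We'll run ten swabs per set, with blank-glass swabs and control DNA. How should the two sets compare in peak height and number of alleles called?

Let's follow the DNA. Fifty nuclei at about 6.6 pg each give us roughly 330 pg, from about one square millimetre of glass.

Could we lose it during staining? Permeabilisation lets small molecules out, but chromosomal DNA stays in the dried nuclei. The longer antibody protocol may detach more cells, but we count nucleated cells afterwards, so that costs searching time rather than template. Keratin 10 marks differentiating cells, which eventually destroy their DNA, but choosing intact Hoechst-positive nuclei largely excludes that stage.

Next we swab. Some material stays on the glass, and some stays unlysed in the fibres, but there is no extraction loss. If we recover roughly half or more, we have 150 to 300 pg in either set.

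Could anything travelling with it inhibit the PCR? Our Hoechst is about 3.3 µg/ml, or 6 µM. Even a whole microlitre of unwashed stain would give only about 0.2 µM in the reaction, whereas inhibition would probably need micromolar levels. After washing, we carry mainly nuclear dye, roughly nanomolar in the tube. Antibody, lectin and streptavidin arrive as traces of protein that don't attack DNA, and albumin is harmless to PCR.

So we should expect comparable peak heights and allele counts, with mostly full or nearly full donor profiles in both sets. At 28 cycles, peaks will be modest, with some imbalance and occasional dropout on poorer swabs. Pickup should matter more than the stain, while blanks should give no profile and control DNA a complete one.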